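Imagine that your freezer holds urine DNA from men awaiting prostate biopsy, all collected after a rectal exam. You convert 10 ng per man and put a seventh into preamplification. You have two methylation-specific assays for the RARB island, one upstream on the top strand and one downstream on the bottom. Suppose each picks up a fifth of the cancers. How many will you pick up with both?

You may want to say a fifth again, but count the molecules. That tube holds about 430 copies of each target before losses, and few come from tumor. Breakage has parted the regions, and bisulfite has parted the strands. Each assay makes its own small draw, so they often catch different men, rectal exam or not.

So begin as though they were independent. Add the rates and subtract their product, which gives 36%. That is sixteen points above either alone. A man who sheds more tumor DNA helps both assays, so trim that gain a little by multiplying it by 0.7. Add it back to twenty, and your forecast is about 31% positive by either assay.

Now do the same for men without cancer. If each assay wrongly flags 4%, together they flag nearly 7%.

Hold that 0.7 loosely, because little evidence stands behind it and some pairs overlap heavily. Run both assays on a pilot set from your freezer, and weigh the cancers gained against the false alarms.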